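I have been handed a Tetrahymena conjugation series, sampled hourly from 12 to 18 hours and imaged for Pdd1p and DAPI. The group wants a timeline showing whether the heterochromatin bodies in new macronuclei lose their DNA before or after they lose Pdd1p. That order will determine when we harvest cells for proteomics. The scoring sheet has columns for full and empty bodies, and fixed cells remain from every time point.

The harvest time depends on what I call empty. If I use DAPI darkness, I risk placing DNA loss too early. Pdd1p bodies can look dark with that dye while staining strongly with an anti-DNA antibody, which suggests they are still packed with DNA. The reason is unresolved, so I cannot trust a replacement dye without validation.

I will therefore restain the series with a sequence-independent antibody to double-stranded DNA, anti-Pdd1p from another species, and DAPI. After titrating for stable contrast, I need the DNA antibody's signal to survive RNase but vanish with DNase or omission of that primary.

Using Pdd1p outlines, I will divide body intensity by nucleoplasm intensity, subtracting background from each, for both DNA labels. An antibody-bright body will never go in the empty column. Parallel in situ hybridization for an eliminated repeat will show how long that DNA remains, though it cannot date excision.

Accessibility could also alter antibody staining over time. I will propose a harvest window only after comparing both readouts, and leave the order unresolved if they disagree.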